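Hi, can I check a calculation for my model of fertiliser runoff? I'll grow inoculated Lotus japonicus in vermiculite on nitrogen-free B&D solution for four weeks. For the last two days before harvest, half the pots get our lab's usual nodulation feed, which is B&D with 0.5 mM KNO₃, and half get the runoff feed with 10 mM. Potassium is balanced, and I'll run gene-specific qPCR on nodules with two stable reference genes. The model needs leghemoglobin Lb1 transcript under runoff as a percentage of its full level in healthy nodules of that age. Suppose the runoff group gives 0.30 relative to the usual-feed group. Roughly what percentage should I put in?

Your 0.30 compares Lb1 transcript at 10 mM nitrate with transcript at 0.5 mM. The model needs a comparison with the full level, so entering 30% assumes that two days at 0.5 mM leave expression untouched.

The measurement itself looks sound. Gene-specific primers avoid pooling the leghemoglobin paralogues, two stable references handle RNA input, and balanced potassium removes the counter-ion as an explanation. Both groups are the same age, and two days allows little change in the nodule population. None of this tests the denominator.

The case for that denominator is that 0.5 mM nitrate supports good nodulation. However, forming healthy-looking nodules and maintaining maximal Lb1 transcript are different outcomes. Your plants will have spent four weeks without nitrate, so the usual feed is itself a new nitrate exposure. Nitrate signalling operates at submillimolar concentrations, and leghemoglobin transcript can fall while existing protein keeps nodules pink. Uptake and dilution in the vermiculite may soften that exposure, but cannot be assumed to abolish it. There is a real risk that both groups are repressed.

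The error would pass directly into your parameter. If the usual-feed group retains 80% of full expression, the answer is 24%, and if it retains half, the answer is 15%. These two groups cannot reveal that fraction however well you replicate them. Effectively nodulated plants left on nitrogen-free solution supply the missing baseline, since they are fixing their own nitrogen.

Pencil in about 20%, labelled as an estimate, because 30% is probably nearer the upper limit. Keep some pots on nitrogen-free B&D through the same harvest, and use 100 times the runoff-to-nitrogen-free ratio as the final value. I am confident you need that baseline, but unsure how much repression 0.5 mM causes.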